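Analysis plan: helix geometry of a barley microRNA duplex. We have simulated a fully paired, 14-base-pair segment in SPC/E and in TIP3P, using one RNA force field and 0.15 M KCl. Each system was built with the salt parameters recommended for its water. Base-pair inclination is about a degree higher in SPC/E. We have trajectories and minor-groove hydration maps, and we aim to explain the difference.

Our working hypothesis is that the ion parameters are the main cause. The K⁺ paired with SPC/E binds more in the major groove and at phosphates, even at equal concentration. Hydration maps cannot separate this from a water effect, because both ingredients changed together.

We will therefore run each water with the other's ions as diagnostic controls, keeping box size and ion numbers equal. Replicates of about one microsecond will establish the noise. Inclination will exclude two pairs at each end.

With I(water, ions), S for SPC/E and T for TIP3P, the ion effect is [I(S,S) − I(S,T) + I(T,S) − I(T,T)]/2. The water effect is I(S,S) − I(T,T) minus that value. If the two swaps disagree beyond noise, we will report a water–ion interaction.

We will also count K⁺ by distance to the nearest RNA atom, cutting at the distribution's minima near 3.5 and 6.3 Å. We will credit the ions if binding and inclination both follow the ion set. Existing evidence is narrow, so these controls will decide the matter for our duplex.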